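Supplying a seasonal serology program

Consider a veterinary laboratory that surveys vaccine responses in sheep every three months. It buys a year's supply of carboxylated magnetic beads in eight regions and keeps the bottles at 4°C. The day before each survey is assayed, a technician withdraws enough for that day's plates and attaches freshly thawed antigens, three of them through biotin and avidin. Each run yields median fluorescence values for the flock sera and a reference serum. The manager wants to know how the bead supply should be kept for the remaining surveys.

The bottles should remain at 4°C, protected from light, and be used before their expiry date, as the manufacturer directs.

The deciding question is whether the beads carry protein while they wait. Once an antigen is attached, its stability limits shelf life, and weeks of refrigeration can raise some signals and lower others. Biotinylated antigens on avidin are particularly susceptible. Laboratories that couple once for a long campaign therefore freeze one-run portions at −80°C. In this example, however, the beads spend the intervening months bare. They carry antigen for only a day, so that slow deterioration has no time to develop, and there is no reason to freeze the stock.

Routine practice is sufficient. Before each survey, vortex and sonicate the stock, withdraw what is needed, and couple using the same antigen amounts as before. Block the beads, count them and refrigerate them overnight. Because every survey uses a new coupling, include a dilution series of the reference serum, confirm that each antigen responds as expected, and express the flock results relative to that reference.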